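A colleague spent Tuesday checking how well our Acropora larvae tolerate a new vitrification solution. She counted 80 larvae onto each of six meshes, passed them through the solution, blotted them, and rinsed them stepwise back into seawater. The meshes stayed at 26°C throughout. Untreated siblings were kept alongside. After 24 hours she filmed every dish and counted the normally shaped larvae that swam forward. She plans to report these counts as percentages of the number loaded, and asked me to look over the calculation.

Her calculation is appropriate, and I told her to go ahead.

Swimmer counts become misleading when coral larvae have been vitrified and warmed. During that treatment they can apparently crack into pieces that look and swim like small, normal larvae, so one animal may be counted several times. In that case, swimmer volumes have to be compared with those of untreated controls before the count can be called survival.

Her meshes stayed at 26°C, however. The larvae met the solution but were never cooled or warmed, so the step that would crack them never took place. She can reasonably take each swimmer as one of the larvae she loaded, and this question does not call for a volume survey.

Survival on each mesh is therefore 100 × swimmers/80. She was right to wait a day, because larvae that move soon after treatment can die overnight, and right to require normal shape and forward swimming. She should report the mean and spread of the six meshes beside the value for the untreated siblings.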